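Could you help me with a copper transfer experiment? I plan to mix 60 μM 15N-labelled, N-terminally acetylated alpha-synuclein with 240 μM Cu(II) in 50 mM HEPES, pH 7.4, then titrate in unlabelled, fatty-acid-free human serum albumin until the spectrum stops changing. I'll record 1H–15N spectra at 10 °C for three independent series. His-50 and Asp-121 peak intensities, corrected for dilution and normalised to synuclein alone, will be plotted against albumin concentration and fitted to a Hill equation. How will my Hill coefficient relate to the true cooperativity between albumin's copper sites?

The Hill coefficient reflects cooperativity only if the signal tracks occupancy and the axis represents free concentration. Here, exchanging paramagnetic Cu(II) can broaden many more synuclein molecules than it occupies at any instant. Starting with four equivalents, these peaks will stay weak while albumin removes most of the copper, then recover steeply as the last of it goes. Independent albumin sites would therefore also give a sigmoid. Albumin's tight binding adds to this by making the titration nearly stoichiometric.

Calibrate intensity against copper without albumin, then fit a mass-balance competition model, ideally supported by EPR or CD. Your Hill coefficient will probably exceed one, but it will not measure albumin's cooperativity.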